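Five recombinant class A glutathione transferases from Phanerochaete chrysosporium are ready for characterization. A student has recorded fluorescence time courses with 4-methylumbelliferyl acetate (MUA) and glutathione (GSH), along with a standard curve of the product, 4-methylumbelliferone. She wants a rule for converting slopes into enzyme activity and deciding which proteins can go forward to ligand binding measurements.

Start by listing what makes product in a well.

1. Without GSH, the slope, converted to concentration units, is R0 = B0 + v0. Here B0 is spontaneous hydrolysis and v0 is enzymatic cleavage, which fungal class A isoforms can perform unaided.

2. With GSH, it is RG = BG + vG. The background differs because GSH attacks the ester itself.

3. Using GSH-free wells as negative controls gives RG − R0 = (BG − B0) + (vG − v0). Even after background correction, this measures only the effect of GSH. Since GSH speeds some isoforms and silences others, a working enzyme can score below zero.

4. We therefore need two enzyme-free blanks and two scores: v0 = R0 − B0 and vG = RG − BG. An enzyme is active if either is clearly positive.

5. Unaided turnover is roughly 0.03–0.3 per minute, so an hour's product is at most about 2–20 times the enzyme concentration. Hence use 2 µM enzyme with 200 µM MUA and either zero or 5 mM GSH, in 200 µL of 30 mM Tris-HCl, pH 8.0. Record each minute for an hour, exciting at 355 nm and detecting at 460 nm, and take initial slopes.

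6. Because v = kcat·E·S/(Km + S), for enzyme concentration E and substrate concentration S, rises in both constants can cancel. Fit each condition over 10–800 µM MUA.

7. A ligand that impedes cleavage lowers v0, which thus reports binding without interference from GSH. Vary S up to 500 µM and ligand concentration I up to 10 mM. Compare competitive inhibition, v0 = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v0 = Vmax·S/[(1 + I/Ki)(Km + S)].

This reasoning assumes that the signal reflects transferase turnover. Test a mock purification, verify that product exceeds enzyme, and check ligands for quenching. Suppression probably reflects overlapping sites, but the evidence is only kinetic. A GSH titration helps separate it from signal lost in a larger blank.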